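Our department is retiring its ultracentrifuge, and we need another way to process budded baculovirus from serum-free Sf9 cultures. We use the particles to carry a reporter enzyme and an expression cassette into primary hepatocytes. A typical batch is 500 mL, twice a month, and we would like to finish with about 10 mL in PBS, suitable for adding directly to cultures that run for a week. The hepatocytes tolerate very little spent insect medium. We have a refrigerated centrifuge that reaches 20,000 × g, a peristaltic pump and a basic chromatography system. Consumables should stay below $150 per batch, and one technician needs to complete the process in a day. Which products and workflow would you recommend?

I would use hollow-fibre tangential flow filtration followed by Capto Core 700, with no final filtration. Filtering concentrated virus can sharply reduce delivery of soluble cargo while barely changing titre, possibly by shearing the envelope. The hollow fibre concentrates the virus and exchanges the medium, while the column traps residual proteins, including free reporter that could be mistaken for delivery.

Buy a Repligen MidiKros 500 kDa mPES module of about 115 cm², pressure gauges and a Cytiva HiScreen Capto Core 700 column. Reusing the module and column for ten or more batches should bring you within budget, but confirm with quotes.

Allow about six hours:

- Harvest at 48 to 72 hours, with viability above 80%. Spin at 4,000 × g for 10 minutes and filter through 0.45 µm PVDF while still dilute.
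- Concentrate to 25 mL, keeping shear around 2,000 to 3,000 per second and transmembrane pressure below 0.3 bar. Avoid foaming.
- Add Benzonase at 50 U/mL with 2 mM magnesium chloride for an hour at room temperature.
- Run through the PBS-equilibrated column at 1 to 2 mL/min, collecting the flow-through.
- Return this to the rinsed module, diafilter with seven volumes of PBS, and concentrate so that the product plus a loop flush totals 10 mL. Short, narrow tubing makes this possible.
- Aliquot unfiltered in the hood and culture a sample for contamination. Work aseptically throughout, use sterile buffers and sanitise the equipment with sodium hydroxide as the manufacturers direct.

Plan on recovering roughly half the infectious virus. Whether the pump, module and column preserve cargo is uncertain, so on the first run, measure titre and enzyme delivery at each step. Assay washed cells at about four hours, using equal, non-saturating transducing units per cell, since stock activity includes released enzyme. Then test a dose series on hepatocytes for the full week. Include the final permeate as a control to distinguish medium carryover from particle toxicity. Store the virus dark at 4 °C for up to two weeks.

If the initial outlay is too high or delivery suffers, pellet the filtered harvest through 25% sucrose at 20,000 × g for three to four hours at 4 °C, resuspend gently and desalt into PBS without refiltering. This is cheaper, but expect more aggregation and variable recovery.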